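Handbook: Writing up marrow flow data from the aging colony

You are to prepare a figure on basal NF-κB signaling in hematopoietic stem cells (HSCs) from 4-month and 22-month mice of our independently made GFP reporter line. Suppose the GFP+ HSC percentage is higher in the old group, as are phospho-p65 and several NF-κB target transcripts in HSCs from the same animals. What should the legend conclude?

1. Compare the direction of the reporter trend with the endogenous readouts. This matters because, in one NF-κB GFP mouse line, the GFP+ HSC percentage drops with age while endogenous measures climb, so the percentage alone misleads. Yours all rise together in the same mice.
2. Plot phospho-p65 and the transcripts beside GFP, because their agreement supports the reporter in this very comparison.
3. Read the percentage in the usual way, and state in the legend that its increase is evidence of higher basal signaling in old HSCs.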